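How negative is your negative control? Colicin N, an antibacterial protein, needs certain surface sugars to make E. coli lose potassium. A mutant missing an enzyme that supplies one sugar ought to be unaffected, yet it leaks almost normally, possibly because a little receptor is enough for a small dose.

Fly geneticists meet something similar when they use the repressor Gal80 to cancel the activator Gal4 in selected neurons. With some lines, those neurons still make a Gal4-driven marker, probably because the repressor is outmatched. Both controls are called off while retaining visible activity, which bears on a booking question.

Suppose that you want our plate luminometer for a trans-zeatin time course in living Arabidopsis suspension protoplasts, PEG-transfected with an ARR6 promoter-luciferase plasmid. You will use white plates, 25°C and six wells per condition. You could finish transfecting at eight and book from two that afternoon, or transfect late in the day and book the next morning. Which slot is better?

The slots differ in how long an uninduced system sits before use, and a trickle of activity matters more the longer its product collects. Your mock wells are the counterpart of the sugar mutant and the repressed neurons, because they make luciferase without hormone. By morning that enzyme probably overshadows new synthesis, and your promoter would seem barely inducible.

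Book the afternoon. Overnight samples are brighter, but their background can conceal most of the induction, even while endogenous genes respond normally. Dividing each well by its baseline won't recover it. At two, six hours after transfection, split the cells, add D-luciferin to 200 µM and read at five-minute intervals. At three, confirm that paired wells agree, add 1 µM trans-zeatin or mock, and restart the reader immediately.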